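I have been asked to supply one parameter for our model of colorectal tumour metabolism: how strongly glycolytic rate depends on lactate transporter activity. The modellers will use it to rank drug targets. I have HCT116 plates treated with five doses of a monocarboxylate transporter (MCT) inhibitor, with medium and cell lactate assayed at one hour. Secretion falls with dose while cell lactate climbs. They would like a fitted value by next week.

The parameter is the slope of sustained flux against permeability, P, and these plates give me neither axis. Efflux is P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out), so accumulating lactate can push export back up after my one-hour reading. Also, a drop in intracellular pH (pHi) of just 0.1, from the drug or from souring medium, can cost roughly a fifth of glycolysis. Either effect would put MCTs too high in the ranking.

Here is what I need to collect.

1. I will read pHi at each dose with calibrated cSNARF1 and favour doses that leave it alone.

2. For P, I will load cells with 30 mM lactate for five minutes, then switch rapidly to lactate-free solution, with drug in both. Efflux is the initial rate of pHi rise times intrinsic buffering capacity, obtained by stepwise ammonium removal. Dividing by [H⁺]in[lactate]in gives P, with loaded lactate equal to 30 mM × 10^(pHi − loading pH). I will repeat this after treatment, in case another isoform appears.

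3. I will sample strongly buffered medium over 16 hours, matching starting pH, volume and density, logging medium pH, and fitting slopes after any lag.

4. I will confirm accumulation indirectly by protein lactylation, using lactate-supplemented and galactose-fed controls, and test tolerance to added L-lactate.

5. I will plot relative flux against relative P. A flat line means compensation, while a proportional decline at constant pHi supports export limitation. Wherever pHi drops, I will vary medium pH without drug to see how much loss that pHi alone explains.

I cannot borrow the answer, because labs disagree and few lines have been examined. Pancreatic cancer lines can compensate almost fully, breast cancer and osteosarcoma output can remain depressed, and lactate itself slows mouse T-cell glycolysis. The modellers will get a value checked in HCT116, with a warning against extrapolating to total blockade or to growth.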